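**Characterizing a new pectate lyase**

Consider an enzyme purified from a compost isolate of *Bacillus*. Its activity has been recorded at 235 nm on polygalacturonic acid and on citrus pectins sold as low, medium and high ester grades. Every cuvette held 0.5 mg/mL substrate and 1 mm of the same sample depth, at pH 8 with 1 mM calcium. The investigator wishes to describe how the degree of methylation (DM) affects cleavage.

The natural first move is to graph rate against catalog DM. However, many lyases appear to work faster on shorter chains, and size differences between products can outweigh methylation. The evidence is correlational, so estimate this effect for each enzyme.

Expand the set to about fifteen pectins, including different products of similar DM. Determine number-average molecular weight (Mn) by size-exclusion chromatography with pullulan standards. Assay galacturonic acid (GalA), then methanol and acetate after saponification. Their molar percentages of GalA give DM and acetylation (DA). Convert each predictor to z = (value − mean)/SD and fit:

rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA

Confirm that DM and Mn are not strongly correlated, and refit without each pectin in turn.

Concentration matters too. Methylation can alter Km tenfold while changing Vmax far less, so saturating substrate can conceal a preference. Obtain Michaelis–Menten curves over 0.01–2 mg/mL for comparably long pectins near 0, 55 and 80% DM. Accept a preference only when the size-adjusted fit and the kinetics agree.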